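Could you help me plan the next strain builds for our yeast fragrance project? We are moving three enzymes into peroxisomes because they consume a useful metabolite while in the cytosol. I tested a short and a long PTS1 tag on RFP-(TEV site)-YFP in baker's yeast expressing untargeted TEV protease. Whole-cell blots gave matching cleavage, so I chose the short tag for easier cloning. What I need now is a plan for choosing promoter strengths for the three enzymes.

Reopen the tag choice first, since your promoter limits depend on it. Tags with matching cleavage can differ about tenfold in import before cleavage. The likely, though unconfirmed, reason is that TEV accompanies its folded substrate into peroxisomes and keeps cutting.

1. Put your reporter strains on a confocal microscope. RFP released before import remains cytosolic, while RFP released afterwards remains punctate.
2. With reporter expression matched, test no protease and a hundredfold range. Require YFP puncta throughout and RFP puncta without protease. Compare tags at a common level where you can quantify both red pools.
3. Define peroxisomes by YFP and obtain B, mean peroxisomal RFP over mean cytosolic RFP after background subtraction. Choose the tag with the larger approximate fraction imported first, f = Bv/(Bv + 1 − v), taking the peroxisomal volume fraction v as 0.0085.
4. Only then test each tagged enzyme at several promoter strengths against matched pex5Δ strains, since cargo context affects import. Favor levels that still spare your metabolite. Check its permeability too, because small molecules can enter peroxisomes however good the tag is.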